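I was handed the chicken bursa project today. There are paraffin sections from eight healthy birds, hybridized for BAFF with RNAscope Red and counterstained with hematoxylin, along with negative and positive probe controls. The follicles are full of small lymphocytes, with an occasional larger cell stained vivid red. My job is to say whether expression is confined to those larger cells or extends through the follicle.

Ordinarily I would tally red cells under transmitted light, but that could make expression look confined even if it is widespread. These lymphocytes have hardly any cytoplasm, and a few dots could vanish among their dark nuclei while a large, heavily labeled cell stays obvious. Fortunately the red deposit is fluorescent. Above all, I need to see these slides through a TRITC/Cy3 filter before calling anything negative.

I will capture each field in brightfield, then switch to fluorescence without moving the stage. Our mercury-lamp widefield will do. I want one exposure long enough for weak dots and a shorter one if the large cells saturate. The negative probe gets identical settings. I will also check the green channel, because red cells autofluoresce, and distrust anything diffuse or present in both colors.

On the overlays, I will draw outlines from brightfield and take counts from fluorescence. Dots on shared boundaries stay unassigned. The negative control will set my limits for intensity, size and dots per cell, with under 1% of its cells passing. A cell is "not detected" only if it misses those limits and the positive control shows preserved RNA.

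Masking in bursa is only plausible, since the evidence is qualitative and comes from mouse marrow, and the overlay and threshold steps are unvalidated precautions. I will therefore score the same cells both ways. For each class, my missed fraction is the number positive only in fluorescence divided by all those positive in fluorescence. Then I will nudge the thresholds to see whether the answer holds.

My report will show paired panels with controls and keep percent positive apart from brightness, which tracks abundance only roughly after enzymatic amplification. Naming the large cells will take markers.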